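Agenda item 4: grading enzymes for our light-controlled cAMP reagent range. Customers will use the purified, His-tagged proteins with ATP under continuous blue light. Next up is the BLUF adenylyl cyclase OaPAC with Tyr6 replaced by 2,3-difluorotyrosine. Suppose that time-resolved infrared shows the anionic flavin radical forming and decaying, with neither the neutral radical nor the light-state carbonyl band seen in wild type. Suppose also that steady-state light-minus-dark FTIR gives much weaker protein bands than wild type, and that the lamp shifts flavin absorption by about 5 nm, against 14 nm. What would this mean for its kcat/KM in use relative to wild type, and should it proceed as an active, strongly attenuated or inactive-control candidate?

I can see why these spectra would suggest an inactive control. Fluorination makes Tyr6 more acidic and changes its redox behaviour, and an anionic radical that decays without a visible neutral radical looks like recombination before the glutamine network can rearrange. But that reading assumes catalytic output tracks the size of the spectroscopic signal, and none of these measurements involves turnover.

Could the enzyme be fully useful despite them? Time-resolved infrared follows the majority fate after one excitation, so a productive branch of a few percent could escape detection. Under continuous light, each molecule gets repeated attempts, and a signalling state lasting seconds can accumulate despite a poor quantum yield. What matters is formation relative to recovery, along with the activity of the state reached.

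The lamp results tell me that something does accumulate. A completely futile picosecond cycle would leave neither a 5 nm shift nor protein difference bands. I could blame photodamage, but I would expect that mainly to bleach the flavin. Released flavin also seems a less natural explanation than a modified BLUF response, given that the protein bands respond too.

Should I then scale activity down to five fourteenths? I see no basis for that. The shift reports hydrogen bonding around the flavin, which the substitution directly perturbs, and the FTIR amplitude sums motions that need not all serve catalysis. In a dimer, partial photoconversion may also give disproportionate activation. Tyr6 lies far from the ATP site, so I expect substrate recognition and chemistry to survive once the switch is engaged. The remaining risk is that dim illumination fails to sustain that state.

I would advance it as an active candidate, forecasting kcat/KM comparable to wild type, within roughly twofold, under continuous blue light. I am moderately confident, since this is inferred without turnover data. Specify saturating illumination for its rating, because it may need more light than wild type.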